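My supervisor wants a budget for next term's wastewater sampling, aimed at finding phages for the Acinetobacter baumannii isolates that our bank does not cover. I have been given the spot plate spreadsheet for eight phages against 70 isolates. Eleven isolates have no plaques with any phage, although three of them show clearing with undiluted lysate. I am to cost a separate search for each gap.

Before pricing eleven searches, I need to know whether there are eleven gaps. Our phages might multiply on these isolates in broth despite making no plaques. More spot plates would share the same blind spot, and optical density can stay normal during replication.

I will therefore budget first for testing those 88 pairs. Each phage needs an indicator strain on which I can count its plaques. Each isolate goes 1:100 into triplicate 6 ml LB cultures with 10^4 PFU/ml of phage, shaken at 37°C for three days and diluted 1:100 daily. I will titre each day's filtrate on the indicator, alongside known-host, phage-only and bacteria-only controls.

After two transfers, leftover input is about 1 PFU/ml. Sustained, countable titres well above that show replication if the controls are clean. I will repeat late or isolated positives from the original stock in case they are mutants.

Isolates supporting no phage get sampling priority. The others get growth curves at a multiplicity of infection of 1, since they may still need new phages if our aim is suppression.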